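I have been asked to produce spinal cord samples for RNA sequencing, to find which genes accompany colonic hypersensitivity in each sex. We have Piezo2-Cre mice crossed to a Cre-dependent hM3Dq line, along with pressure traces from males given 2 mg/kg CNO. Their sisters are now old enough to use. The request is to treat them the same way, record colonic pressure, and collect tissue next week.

I cannot dose these sisters. With hM3Dq throughout the Piezo2 lineage, that injection kills females, and neither tiny doses nor intrathecal delivery has offered a usable window free of dyspnea. I need Piezo2-Cre mice lacking the hM3Dq allele, with retrograde AAV-hSyn-DIO-hM3Dq-mCherry injected into the colon wall. After two months I can record baselines, give 2 mg/kg CNO while watching breathing, record again, and verify expression. Identically prepared males will be my positive controls. Limited evidence suggests females may not sensitize, so I must check their traces before labeling any sequencing sample hypersensitive.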